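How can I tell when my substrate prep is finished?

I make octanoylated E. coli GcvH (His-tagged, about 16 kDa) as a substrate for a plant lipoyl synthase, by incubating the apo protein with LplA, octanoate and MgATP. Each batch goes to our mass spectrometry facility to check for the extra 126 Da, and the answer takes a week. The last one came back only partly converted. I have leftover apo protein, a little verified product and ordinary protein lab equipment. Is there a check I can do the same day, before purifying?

Best answer: Run a 12% SDS-PAGE gel and watch for your protein to move down. Octanoyl-GcvH forms a distinct band below the apo protein.

Most people skip this because a mass gain under 1% should give an invisible upward shift. However, small acidic proteins such as GcvH bind SDS poorly, so mass is a bad guide to where they run. Exactly why acylation speeds this one up is unproven. A native gel seems the natural choice, but expect poorer separation from it at 12%.

First load your apo protein, your verified product and a mixture of the two, and adjust the load and run length until the mixture gives a clean doublet. Then stop samples of the prep directly in SDS loading buffer, to 1× final, and run them beside those standards and a reaction without LplA. Identify bands from these lanes, since the ladder can mislead. Keep incubating until the upper GcvH band disappears.

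For a percentage, calculate lower / (upper + lower) and calibrate with known mixtures, which also show how much leftover apo protein you could miss. Send the finished batch for intact mass.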